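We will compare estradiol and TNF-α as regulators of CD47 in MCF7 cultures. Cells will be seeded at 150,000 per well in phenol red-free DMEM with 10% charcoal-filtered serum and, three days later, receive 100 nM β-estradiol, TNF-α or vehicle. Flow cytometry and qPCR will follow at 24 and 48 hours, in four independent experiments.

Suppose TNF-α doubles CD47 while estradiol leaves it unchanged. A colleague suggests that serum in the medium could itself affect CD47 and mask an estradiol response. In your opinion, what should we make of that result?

Your colleague's idea needs serum to do more than affect CD47, because the vehicle wells contain the same serum and any baseline shift is shared. To hide a response, it would have to occupy the estrogen receptor almost fully already, or hold CD47 at its maximum. Charcoal removes most serum steroids, omitting phenol red removes another weak estrogenic input, and three days is a conventional withdrawal period for MCF7. Traces of estrogen, estrone sulfate or compounds leached from plastic can raise basal signalling, but are unlikely to saturate it. Serum proteins also bind estradiol, yet at 100 nM the free fraction should remain well above what the receptor needs. The doubling with TNF-α shows that CD47 has room to rise.

Charcoal also removes some lipids and growth factors, so I would ask whether the cells remain estrogen-responsive, which TNF-α cannot tell you. MCF7 cells normally respond strongly in exactly this medium, making failure unlikely unless your stock has drifted. Measuring GREB1 or TFF1 in the cDNA you already plan to make would confirm it.

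Among the handling steps, detachment could trim surface CD47 before staining. It would have to erase an estradiol effect while sparing the TNF-α effect on the same protein, which is implausible, and it would not explain a flat qPCR result. Ethanol or DMSO, matched across wells at 0.1% or less, should likewise matter little.

I would take the result at face value: TNF-α raises CD47 about twofold, while estradiol has no detectable effect in hormone-deprived MCF7 cells at 24 or 48 hours. Serum masking is an unlikely explanation, and I would not move to serum-free medium, which adds its own stress. Report the estradiol confidence interval alongside the estrogen target gene, and keep the conclusion to this dose, period and cell line.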